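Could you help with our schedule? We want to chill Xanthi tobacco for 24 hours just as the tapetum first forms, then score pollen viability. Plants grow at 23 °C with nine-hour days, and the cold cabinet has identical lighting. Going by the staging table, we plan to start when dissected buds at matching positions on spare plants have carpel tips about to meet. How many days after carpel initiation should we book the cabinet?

A change of light on transfer would normally concern me, but your cabinets match.

Look instead at your starting signal, which comes from an organ other than the one you mean to treat. The end of a drawn-out process makes a late cue for anything that begins partway through it, even if a table lists the two consecutively.

Carpel tips approach each other at around day 5, but the inner tapetum is already evident at around day 3. You would chill at about the time the outer layer forms, and healthy pollen might persuade you that tapetum initiation tolerates cold when you had never tested it.

Book provisionally for days 2 to 3, with a day's leeway either side, as these ages are rough. Carpels close too slowly for their being unfused to tell you the anther's stage, so settle the date with a preliminary series. Section each bud, score the carpels and the two tapetal layers separately, and plot them against pistil length and estimated age. Expect the inner layer by about 0.6 mm, well before the tips near each other at 0.9 mm. Start chilling when the spare buds reach the greatest length that still consistently lacks it.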